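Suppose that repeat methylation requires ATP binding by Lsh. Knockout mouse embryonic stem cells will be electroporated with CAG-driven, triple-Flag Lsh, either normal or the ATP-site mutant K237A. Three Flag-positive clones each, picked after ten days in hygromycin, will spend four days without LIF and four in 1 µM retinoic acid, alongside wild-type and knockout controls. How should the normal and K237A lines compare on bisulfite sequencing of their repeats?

Your comparison depends on the two sets of lines differing mainly in Lsh activity, so I'd first consider how much protein each makes. Random integration gives variable expression, and Flag positivity doesn't establish equal amounts. To mimic a dead enzyme, though, all three mutant clones would need too little protein to rescue while the normal clones had enough. CAG is strong and generally stays active through differentiation, and replacing this lysine usually disables the ATP site without unfolding the protein. An Lsh blot beside wild-type cells will confirm the levels. Under your premise, abundance might change how complete the normal rescue is, but extra K237A cannot supply the missing activity.

I also looked at whether the handling could set methylation independently of Lsh. Electroporation stress is long over by harvest. Hygromycin acts on translation, and both sets undergo the same selection. The small Flag tag is on both proteins, and rescue by the normal version will show that it is tolerated. LIF withdrawal and retinoic acid do affect methylation, but helpfully here, because early differentiation brings the de novo methylation that Lsh assists. Eight days should provide a reasonable window, and your knockout control shows how much accumulates without Lsh. Bisulfite also reads hydroxymethylcytosine as methylated, but that is too small a share in differentiated cells to hide a substantial difference.

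You should therefore see the normal Lsh clones regain methylation at repeats such as IAP, LINE-1 and minor satellite, approaching the differentiated wild-type level, while the K237A clones stay hypomethylated, close to the differentiated knockout. Expect residual methylation in the mutant lines and some variation in rescue among clones and repeat families, with the normal lines clearly higher overall.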